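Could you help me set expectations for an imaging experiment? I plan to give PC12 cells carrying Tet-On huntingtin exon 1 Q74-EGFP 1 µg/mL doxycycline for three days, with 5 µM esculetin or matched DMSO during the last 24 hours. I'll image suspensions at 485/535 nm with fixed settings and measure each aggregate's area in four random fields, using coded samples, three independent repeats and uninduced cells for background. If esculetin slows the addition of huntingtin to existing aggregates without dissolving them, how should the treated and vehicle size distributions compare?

Let's follow the timeline. Both groups get 48 identical hours to form aggregates, so esculetin can only affect the final day's growth. If an aggregate gained half its final volume that day and esculetin halved that gain, we would have 75% of the control volume, or about 83% of the area. That is only a rough illustration.

Could esculetin instead turn down Tet-On expression? It would need to cut the soluble protein supply substantially within a day, despite strong continuing induction and two days of accumulated protein. We have no particular reason to expect that at 5 µM, although diffuse EGFP in aggregate-free cells offers a handy check.

We might also wonder about esculetin's own fluorescence, but it absorbs mainly in the near ultraviolet and should contribute very little with 485 nm excitation.

So we expect overlapping distributions, with the treated one shifted modestly toward smaller areas, a lower median and fewer very large aggregates. Existing aggregates should persist at or above their 48-hour size, and counts need not fall much, although some new ones may stay below detection. That pattern would fit slowed growth, though endpoint sizes alone would not prove the mechanism.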